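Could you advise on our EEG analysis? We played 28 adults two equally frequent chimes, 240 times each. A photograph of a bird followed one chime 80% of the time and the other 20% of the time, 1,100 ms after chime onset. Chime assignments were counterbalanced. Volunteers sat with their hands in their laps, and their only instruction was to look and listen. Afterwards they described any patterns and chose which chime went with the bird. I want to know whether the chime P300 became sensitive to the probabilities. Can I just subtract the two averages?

Yes, that suits your experiment. The subtraction becomes hard to interpret when people must respond quickly to the target. They may know the rule yet prepare on only some trials, and the larger P300 appears to accompany those trials. One then has to compare cues at matched response times, and compare fast with slow trials after the same cue. Your volunteers only looked and listened, so they had no speeded response to prepare. Go ahead as follows.

1. Filter the recordings and remove artefacts using the same rules for both chimes. Cut epochs around chime onset and subtract the preceding 200 ms baseline.

2. Keep trials whether or not the bird followed, and confirm that similar numbers survive for each chime.

3. Measure mean amplitude at about 300–600 ms over parieto-occipital electrodes chosen in advance. This window closes well before the photograph appears.

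4. For every volunteer, compute the high-probability mean minus the low-probability mean, separately for the early and late halves of the session.

5. Report each half's group mean, and the change between halves, with confidence intervals based on volunteers as the independent units.

6. Show the results separately for people who could and could not describe the pattern, and report their forced-choice answers alongside.

7. Use a cluster-based permutation test if you want to search other times or electrodes.

Because the chimes were equally frequent and counterbalanced, a reliable difference supports sensitivity to what they predict, especially if it grows with exposure. Results for cue-evoked P300s are mixed across laboratories, and those from speeded tasks may not carry over to yours. Check the pattern yourself by seeing whether odd and even trials agree, and do not take an absent difference as proof that nothing was learned.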